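A tube of DNA origami may spend days cooling, although its strands can finish folding into their designed shape within hours. The remaining warm time mainly adds clumps, probably because completed objects stick together. A shorter programme gives a cleaner product.

Yeast engineers multiply a repeated gene by nicking the DNA on either side. Two strong nicks can add fewer copies than a strong nick and a weaker one, possibly because simultaneous breaks frustrate repair. The mechanisms differ, but each process has an optimum short of its maximum setting.

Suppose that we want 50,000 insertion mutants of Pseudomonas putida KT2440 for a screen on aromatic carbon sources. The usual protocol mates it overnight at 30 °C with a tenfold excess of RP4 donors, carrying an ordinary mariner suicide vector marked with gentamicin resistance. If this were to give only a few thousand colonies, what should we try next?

The tempting move is to intensify a treatment that is already intense. Past an optimum, however, extra treatment destroys more than it creates. Overnight contact resembles the prolonged cooling, and crowding with donors resembles the second strong nick. Adding more of either could shrink the library further.

In E. coli the reason is known. Ordinary suicide vectors omit the entry-exclusion gene that limits further mating, so recipients can die from repeated engagement. For P. putida this is a suspicion to test.

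Unlike the parallels, this problem offers a remedy besides easing off. Put RP4 trbK inside the transposon, under expression signals active in P. putida. A copy left in the donor cannot protect recipients. Test both vectors at 1:1 and 10:1 in triplicate, with constant recipient input and time. Counterselect donors, and count total and resistant recipients alongside a donor-free control. Survival that drops with excess donors and recovers with trbK indicates mating-induced death. If losses persist, shorten the mating or lower the ratio.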